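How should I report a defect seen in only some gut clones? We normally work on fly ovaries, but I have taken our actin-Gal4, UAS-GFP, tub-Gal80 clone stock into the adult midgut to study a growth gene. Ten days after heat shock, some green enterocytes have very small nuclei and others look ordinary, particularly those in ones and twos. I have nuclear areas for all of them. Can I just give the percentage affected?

First image matched flies that lack FLP, at the same age and temperature and with the same staining and settings. They cannot make FLP-induced clones, so their green cells reveal labelling you would wrongly count as mutant. Merely skipping the heat shock still allows spontaneous clones.

In ovarian follicle cells, this combination can give GFP in non-mutant cells from stage 6, probably because Gal4 swamps Gal80. There, you score earlier chambers or establish genotype separately. The evidence is slight, and that boundary tells you nothing about gut, hence the control.

If the green fractions are L in controls and G in your experiment, estimate the mutant fraction as m = (G − L)/(1 − L). A fully penetrant defect would appear in only about m/G of green cells, assuming equal leakage and that every mutant is green. Small patch size cannot identify the impostors.

Confirm your percentage using loss of a ubiquitin-driven nuclear marker. Handle the tissue gently and include clone-free controls, because, in ovaries at least, damage removes both marker and staining from apparently healthy cells.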